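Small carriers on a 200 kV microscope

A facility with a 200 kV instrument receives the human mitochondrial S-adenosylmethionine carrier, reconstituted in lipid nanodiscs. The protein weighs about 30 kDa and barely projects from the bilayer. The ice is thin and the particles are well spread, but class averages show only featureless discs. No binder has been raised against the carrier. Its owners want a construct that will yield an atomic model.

Most people would fuse in BRIL and add its Fab, but those junctions can bend, blurring the target on any microscope. Instead, if the loop between helices 4 and 5 is dispensable and similar in length, replace it with the nanobody-binding loop of the related uncoupling protein 1. Include its supporting residues and add no linkers. Bind that nanobody, with its framework adapted for the universal Fab NabFab, then add NabFab and the elbow-stiffening nanobody. The gain comes from rigidity. Transfer between carriers is unproven, so check activity and helix detail in pilot maps.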